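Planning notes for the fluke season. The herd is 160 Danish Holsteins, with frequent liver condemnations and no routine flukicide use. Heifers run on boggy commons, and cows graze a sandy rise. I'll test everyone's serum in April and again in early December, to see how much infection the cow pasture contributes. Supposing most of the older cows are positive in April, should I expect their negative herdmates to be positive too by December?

Thinking it through, I shouldn't be surprised if they all stay negative. In herds like this, most old cows can be positive while negative cows share their grass for two seasons without converting. The old ones probably retain flukes from their heifer summers, so April's prevalence is a poor forecast for the rise. Even high antibody readings or eggs in the dung wouldn't tell me when they were infected.

The useful result will be the change within each animal. I'll compile grazing and treatment histories by age group, dry periods included, then list April's untreated negatives and make sure some will use any dry-cow paddock. I'll set the December visit about four weeks after housing to let antibodies appear.

No conversions among cows would mean low risk this season, though a short list could miss light transmission. Conversions would implicate the rise once other grazing, fresh forage and other exposures are excluded.

If only heifers convert, I'll try focusing treatment and grazing changes on them while retesting negative cows. If cows convert, control covers them and their grazing too.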